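"The tissue is being compressed" would be the quick interpretation of a tension sensor reading below its force-free control. But that control, a sensor with one anchor removed, can have an unexpectedly long fluorescence lifetime, just as though it were being pulled. Altered shape is one possible reason.

I've also been reading about dosing Chlamydia-infected cells. Fresh medium alone removes part of their excess histone methylation, perhaps by restoring cofactors, which leaves a test compound less to act on. In each case the supposed zero imitates the thing being measured.

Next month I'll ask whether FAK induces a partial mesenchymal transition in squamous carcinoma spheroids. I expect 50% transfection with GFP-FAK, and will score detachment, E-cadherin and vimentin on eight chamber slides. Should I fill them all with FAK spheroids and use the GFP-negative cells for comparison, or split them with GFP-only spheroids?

The first option draws its zero from the manipulated culture, and a zero that responds takes its own response off the answer. My negative cells would resemble the clipped sensor more than the refed wells, since they can exceed the test group. With FAK they account for most detachment and have weakened E-cadherin, while positives inside nests keep theirs. This rests mostly on qualitative images, and might reflect either influence between cells or a lost transgene.

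I'll split the slides. A refreshed solvent control is still a fair comparison, but my internal one could tell me that FAK prevents a change that transfection promotes. The GFP-only spheroids must be grown separately and match in size and efficiency. They'll be the baseline three times over, for total, positive and negative cells, with markers compared at matched positions under identical imaging settings.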